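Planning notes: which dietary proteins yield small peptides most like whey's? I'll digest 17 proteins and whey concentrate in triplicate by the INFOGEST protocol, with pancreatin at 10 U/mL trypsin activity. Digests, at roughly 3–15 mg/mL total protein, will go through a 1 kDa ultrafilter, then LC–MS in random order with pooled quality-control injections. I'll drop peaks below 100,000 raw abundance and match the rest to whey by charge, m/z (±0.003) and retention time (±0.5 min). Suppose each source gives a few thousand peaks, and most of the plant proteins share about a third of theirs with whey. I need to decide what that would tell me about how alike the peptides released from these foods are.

An LC–MS peak records anything that passes the filter and ionizes. Matching charge, mass and retention time suggests that two digests contain the same compound, but does not show that it is a peptide or that it came from food.

Every tube receives the same pepsin, pancreatin and bile. Pancreatin is a crude tissue extract, and at a typical few trypsin units per milligram, 10 U/mL requires roughly 1–3 mg/mL of powder. That is substantial beside 3–15 mg/mL of total protein. It brings small peptides and metabolites, and generates more peptides by digesting itself, while bile acids give intense ions and adducts. To explain the overlap, these reagents would need to supply roughly a thousand peaks, which is quite plausible. The abundance cutoff will retain the strong ones, and random order and pooled controls cannot remove a background that is really present in every sample.

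If a plant protein and whey released no peptides in common, their digests would therefore still share a sizeable block of peaks, at a similar fraction across unrelated plants. That is the supposed result. Some real overlap is also expected, but there are only 400 possible dipeptides, and unrelated proteins readily yield the same very short fragments.

The shared third thus cannot be read as one-third similarity in food-derived peptides. It is probably substantially inflated by reagents, and even the ranking could mislead, since dilute or poorly digested foods contribute fewer peaks of their own and can look more like whey. Protein-free digests should be carried through the entire procedure, with features removed unless they clearly exceed that blank. Because enzymes digest themselves differently without substrate, MS/MS assignment against food and porcine sequences should support the correction where peptide length allows. Similarity can then be recalculated from the remaining peptides and their intensities.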